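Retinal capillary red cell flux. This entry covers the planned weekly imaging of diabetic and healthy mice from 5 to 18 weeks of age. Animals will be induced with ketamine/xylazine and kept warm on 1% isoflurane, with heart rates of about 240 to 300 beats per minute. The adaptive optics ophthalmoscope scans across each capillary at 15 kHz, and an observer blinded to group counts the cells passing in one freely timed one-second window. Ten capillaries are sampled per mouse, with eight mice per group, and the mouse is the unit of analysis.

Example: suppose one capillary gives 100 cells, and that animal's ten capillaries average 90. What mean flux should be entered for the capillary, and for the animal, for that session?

Let's begin with what counting cells across a line relies on. The method suits narrow capillaries, where cells pass in single file, each is sampled many times, and the window is long enough to average the flow. Mouse retinal capillaries are only about 4 µm wide, so we have single file. At 100 cells per second and 15 kHz, we get about 150 scan lines between successive arrivals, which is ample to separate them. We also need no assumption about cell length or speed.

Now we come to the window, because flow pulses and we start at an arbitrary point in the heartbeat. In a human, one second holds only about one beat, so a leftover fraction of a cycle can matter. These mice, at 240 to 300 beats per minute, give us four to five beats. The complete cycles average correctly wherever we start, leaving only the partial cycle to cause error. Let's take the awkward case of 4.5 beats and a generous sinusoidal swing of 30% either side of the mean. The largest error is 30% divided by π × 4.5, or roughly 2%, which is two cells in our hundred. We would need a swing approaching 100% just to reach a 7% error. Because the starting phase is arbitrary, the error also has no preferred direction, even if diabetes changes heart rate or pulsatility.

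We might also catch a capillary during a slower fluctuation or a brief stall. That adds scatter to individual counts, but freely timed windows sample those states fairly, and averaging ten capillaries reduces their effect on the animal's value.

So we enter 100 cells per second for the capillary and 90 cells per second for the animal, as its mean flux per capillary under anaesthesia for that session. We need no cardiac gating or correction, and the 90 goes into the group comparison.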